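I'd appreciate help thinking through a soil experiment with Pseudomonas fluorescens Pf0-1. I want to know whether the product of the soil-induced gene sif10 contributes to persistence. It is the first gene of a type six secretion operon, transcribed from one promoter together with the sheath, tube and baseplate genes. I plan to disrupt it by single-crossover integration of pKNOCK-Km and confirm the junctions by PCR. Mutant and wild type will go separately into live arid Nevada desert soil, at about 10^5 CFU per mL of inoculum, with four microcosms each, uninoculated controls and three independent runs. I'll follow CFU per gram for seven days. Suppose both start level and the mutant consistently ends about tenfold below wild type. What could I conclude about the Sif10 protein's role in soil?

A single crossover puts the whole pKNOCK plasmid into sif10, between the operon's only promoter and the sheath, tube and baseplate genes. That is very likely to reduce or abolish their transcription. Any readthrough from a vector promoter would not reproduce their normal regulation. Because those components are essential for type six secretion, the mutant will probably lose the whole apparatus, whether or not Sif10 itself is needed.

This matters in live soil, where secretion could help against competing microbes. Losing the downstream genes could by itself explain a tenfold deficit. Junction PCR confirms where the plasmid landed but says nothing about downstream expression, and replicate runs simply repeat the same defect. Vector burden or a stray mutation is also possible, but polarity is the main problem because it follows directly from the gene order.

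To separate these explanations, make an unmarked, in-frame sif10 deletion, check downstream transcription by RT-qPCR, and restore sif10 alone from a neutral chromosomal site. A deficit in that deletion strain which is rescued by sif10 would implicate the protein. Adding sif10 back to your insertion mutant is a quicker test, where failure to rescue would fit polarity without ruling out a role for Sif10.

As planned, you could conclude that the insertion strain persists less well over seven days, probably because the secretion operon is disrupted. You could not attribute that loss to the Sif10 protein.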